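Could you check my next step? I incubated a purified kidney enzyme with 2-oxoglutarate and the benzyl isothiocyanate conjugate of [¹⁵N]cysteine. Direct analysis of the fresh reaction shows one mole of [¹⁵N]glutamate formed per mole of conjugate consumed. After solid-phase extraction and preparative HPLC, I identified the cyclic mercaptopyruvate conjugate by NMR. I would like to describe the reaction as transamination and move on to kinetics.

Go ahead. The cyclic product misleads when it is the only evidence, because a 4-amino analogue that retains cysteine's nitrogen can turn into it during purification. Your labeled glutamate already accounts for that nitrogen before cleanup, showing that it went to the keto acid acceptor. Transamination is the right reading.

Measure initial rates of glutamate formation across a range of conjugate concentrations, holding 2-oxoglutarate constant. Include blanks without enzyme, stay within the linear time range, and fit the Michaelis–Menten equation to obtain apparent Km and Vmax.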